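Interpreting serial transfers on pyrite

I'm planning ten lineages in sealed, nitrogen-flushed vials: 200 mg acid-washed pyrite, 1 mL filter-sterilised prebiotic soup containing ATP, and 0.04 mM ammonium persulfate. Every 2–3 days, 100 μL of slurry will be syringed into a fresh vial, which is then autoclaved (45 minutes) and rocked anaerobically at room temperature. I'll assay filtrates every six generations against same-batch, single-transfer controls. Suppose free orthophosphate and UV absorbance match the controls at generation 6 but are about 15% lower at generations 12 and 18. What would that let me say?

If I picture a microbe riding in on the needle, I can see it consuming phosphate and organics, given time. But it immediately meets 45 minutes of autoclaving, repeated at every transfer. A persistent population large enough to remove 15% is implausible.

As an ATP molecule, I meet the same heat and substantially hydrolyse, then spend days beside iron surfaces that bind my products. Free phosphate therefore reflects release minus capture, while absorbance reflects dissolved adenine and other chromophores. Control ATP experiences this too, so it cannot alone create the gap.

As a transferred pyrite grain, I bring extra, aged surface, adding at most roughly 11% more mineral. That is close to the effect size, but I have only about a one-in-ten chance of moving on each time. Passive carryover levels off within two or three transfers, so it should already have shown at generation 6.

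I would conclude that, if consistent across lineages, serial transfer produced a delayed, sustained, history-dependent change that simple carryover and microbial growth explain poorly. It is consistent with a chemical or surface state that regenerates despite dilution and autoclaving, although it doesn't establish autocatalysis or evolution. I would next seed fresh vials with late-generation grains or filtrate and see which reproduces the drop early.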